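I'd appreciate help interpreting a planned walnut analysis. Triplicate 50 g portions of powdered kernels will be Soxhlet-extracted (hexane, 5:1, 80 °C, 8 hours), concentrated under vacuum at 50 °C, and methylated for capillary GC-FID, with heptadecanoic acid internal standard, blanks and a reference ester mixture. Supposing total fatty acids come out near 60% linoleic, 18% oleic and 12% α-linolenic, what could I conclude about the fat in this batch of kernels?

The natural reading is that this batch's fat is highly polyunsaturated, with about 72% of its fatty acids as linoleic plus α-linolenic acid, which is typical of walnuts.

Could eight hours of heating have oxidized enough of these to distort the profile? That would require destroying several percent of them, which means a severely oxidized oil. Hexane boils at about 69 °C even with the bath at 80 °C, its vapour displaces much of the air in the flask, and the kernels' protective tocopherols are extracted with the oil. Traces of peroxide may form, which would matter for a rancidity test but would barely move these percentages. Vacuum concentration at 50 °C is gentler still.

The straightforward reading therefore holds. With agreeing triplicates, you can report a fat dominated by linoleic acid (60%), followed by oleic (18%) and α-linolenic (12%), with an omega-6 to omega-3 ratio of about 5:1. The remaining 10% is probably mostly palmitic and stearic acids, which your reference mixture should identify.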